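Something slow, measured on a timetable made for something fast, gets written down as zero. That connects two things I've been reading. Dried latex films, wetted and promptly scanned in a calorimeter, show no peak for bound water that freezes. After a week's immersion the peak is there, probably because water penetrates slowly.

Then there is the sea slug nerve, tied to reveal which side holds the cell bodies. Peptide staining is unchanged after the one day that transport speeds suggest. By three days it fades on the disconnected side, probably as the axons degenerate. Neither early blank means what it seems to.

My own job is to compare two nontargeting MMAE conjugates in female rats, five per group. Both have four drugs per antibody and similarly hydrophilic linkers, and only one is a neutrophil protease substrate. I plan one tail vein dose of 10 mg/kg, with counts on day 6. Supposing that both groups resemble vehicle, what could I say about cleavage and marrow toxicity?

I'd be resting a negative on one early observation, which can't separate a delayed effect from a missing one. Normal counts would be my absent peak, or my unchanged nerve. I could report no detectable suppression on day 6, but calling cleavage irrelevant might make us abandon a safer linker.

The acute screen appears mostly to register hydrophobicity. Susceptibility to proteases seems to show as accumulating injury, although that division is provisional. Like the film left in water, my rats need continuing exposure. I'll dose on days 1, 8, 15 and 22, count neutrophils and reticulocytes before the second and fourth doses and on day 29, and then grade the marrow. If the groups start together and separate late, and histology agrees, I'll have support for a contribution from cleavage.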